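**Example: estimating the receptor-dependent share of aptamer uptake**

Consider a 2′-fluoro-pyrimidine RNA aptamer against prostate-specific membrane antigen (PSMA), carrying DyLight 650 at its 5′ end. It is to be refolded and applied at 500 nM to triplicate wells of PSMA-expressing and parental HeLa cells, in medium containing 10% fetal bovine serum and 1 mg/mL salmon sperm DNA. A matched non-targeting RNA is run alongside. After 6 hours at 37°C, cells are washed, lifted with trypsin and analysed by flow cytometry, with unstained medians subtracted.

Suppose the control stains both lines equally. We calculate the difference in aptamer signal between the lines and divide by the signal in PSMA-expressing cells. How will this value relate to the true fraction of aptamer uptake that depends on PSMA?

Flow cytometry counts dye retained through both PSMA binding and nonspecific uptake. Equal control staining indicates that nonspecific uptake is similar in the two lines, so subtracting the parental signal isolates the PSMA-dependent part.

Could serum nucleases leave us measuring fragments instead? That would require extensive breakdown, but 2′-fluoro pyrimidines block the main serum ribonucleases, so most aptamer should survive six hours in 10% serum. Background from the few fragments would also be shared by both lines.

The calculated value is therefore a good estimate of the true PSMA-dependent fraction under these conditions. For example, signals of 1,000 and 250 would mean that about 75% of uptake depends on PSMA.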